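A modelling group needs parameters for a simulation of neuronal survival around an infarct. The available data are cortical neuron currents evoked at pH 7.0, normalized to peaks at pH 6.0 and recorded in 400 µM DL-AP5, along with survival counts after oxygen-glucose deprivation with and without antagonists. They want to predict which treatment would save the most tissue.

The racemic AP5 matters here, because its L-isomer potentiates the acid-sensing channel ASIC1a. Activation follows I/Imax = 1/[1 + 10^(n(pH − pH50))]. With an illustrative slope n = 3, moving the midpoint pH50 from 6.72 to 6.82 nearly doubles current at 7.0 while barely changing it at 6.0. Normalization therefore preserves the bias, so remeasure in 50 µM D-AP5.

Glutamate potentiates similarly, and even clean antagonists can elevate it during deprivation, increasing death. Fit survival only after comparing vehicle and D-AP5 with and without ASIC1a inhibition.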